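A readout with more than one driver can report an effect that isn't there. Fluorescence anisotropy, for example, detects a protein because a labelled probe tumbles more slowly once bound. Nucleic acids in cell extracts also lift the reading, probably through viscosity, so an extract without the target can appear to contain it.

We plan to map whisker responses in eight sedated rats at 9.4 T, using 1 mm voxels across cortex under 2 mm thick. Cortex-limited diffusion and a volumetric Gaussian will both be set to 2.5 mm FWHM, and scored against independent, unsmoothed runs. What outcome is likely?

Matching a nominal setting can leave another influence on the score unequal, favouring one side. Here reduced blurring could mimic anatomical accuracy, as nucleic acids mimic binding. Expect an advantage for the limited filter, but treat its source as unsettled in rats.

At equal FWHM, a constrained filter averages fewer voxels, most markedly when few span the cortex. Before crediting the boundaries:

1. Filter unit-variance white noise on each rat's grid and graph.
2. Calculate the median cortical N = 1/output variance.
3. Narrow the Gaussian to match N, and check residual variance in real data.
4. Score this Gaussian and unsmoothed data too. Claim an anatomical improvement only if the limited filter beats both.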